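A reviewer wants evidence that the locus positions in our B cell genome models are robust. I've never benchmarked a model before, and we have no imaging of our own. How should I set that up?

You can answer this without imaging of your own. I'd show that the positions are reproducible, survive reasonable changes in settings, and agree with independent public data.

1. Define the readout first. Use each locus's mean normalised radial position and its spread, plus any distances that your conclusions depend on. Raw coordinates aren't comparable between structures.
2. Rerun with three to five random seeds, using about 1,000 structures each if yours is a population method. This sets your noise floor, and mean radial profiles should normally correlate above about 0.95.
3. Model biological replicates separately, then downsample to 50% and 25% of the reads. Without replicates, split the reads in half, noting that this tests only sampling noise.
4. Vary one setting at a time, such as nuclear radius by 10%, contact distance by 25% and the cis contact cutoff twofold. Watch the trans cutoff particularly, since rare interchromosomal contacts together position the chromosomes. For 1,000 structures at 200 kb, step it down to about 0.002. Positions that shift more between the last cutoffs than between seeds are still cutoff-dependent. Other setups may need a different value: simulate a contact map from one population, rebuild it at several cutoffs with three seeds each, and choose one that recovers the known radial profiles.
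5. Compare with data that you didn't fit. GM12878 is a B lymphoblastoid line with published Dip-C structures (Tan 2018) and SPRITE (Quinodoz 2018), and Boyle 2001 gives FISH chromosome positions in lymphoblasts. Search the 4D Nucleome portal for additional imaging or lamina data. If your cells are primary, also run GM12878 Hi-C through your pipeline for a matched test, since transformation changes the nucleus.
6. Include baselines. Gene density and the compartment eigenvector already predict radial position, so show what your models add using partial correlations. Models with shuffled trans contacts make a useful negative control.

Report Spearman correlations and median positional shifts, with confidence intervals from resampling whole chromosomes, because neighbouring bins aren't independent. Before launching everything, check that chromosome 19 lies inside 18.

One supplementary figure should cover it, including your key loci across every run. Soften any claim that depends on the settings. If the reviewer insists on direct validation, ask a collaborator for 3D FISH on four to six loci spanning the predicted range, with 100 to 200 nuclei each.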